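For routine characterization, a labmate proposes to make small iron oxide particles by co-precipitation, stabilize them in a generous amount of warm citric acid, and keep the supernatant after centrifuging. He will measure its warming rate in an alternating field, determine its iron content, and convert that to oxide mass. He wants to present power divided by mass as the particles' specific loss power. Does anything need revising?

The heating measurement can stay, but the conversion treats every iron atom as part of a magnetic particle. In fluids made this way, often only about half the iron qualifies. The remainder adds mass and negligible heat, so his particles could appear half as good as they are.

He should add a magnetization curve of the supernatant itself, using a known volume frozen at 250 K and fields up to 5.5 T. Once water's diamagnetism is removed, extending the linear high-field region to zero field yields the spontaneous moment, m₀. The concentration he needs is c = m₀/(σ × aliquot volume), where σ is the cores' magnetization per unit mass. If they are 7–8 nm across, 50 A·m²/kg is a working value. His iron determination remains useful for comparison with the magnetic iron, about seven-tenths of c.

Without a magnetometer, he should call his original figure a lower bound. With one, he should publish heating power/(c × heated volume) and name the σ to which it is proportional.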